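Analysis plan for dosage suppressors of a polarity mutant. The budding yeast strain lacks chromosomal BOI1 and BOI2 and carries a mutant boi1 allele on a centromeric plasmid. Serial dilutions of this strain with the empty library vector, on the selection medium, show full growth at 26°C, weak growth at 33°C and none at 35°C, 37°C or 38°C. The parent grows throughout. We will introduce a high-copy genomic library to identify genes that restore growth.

Selection will proceed at the conventional 37°C. That choice is unsafe for full-length boi1 alleles that fail at 35°C but recover at 37°C, possibly because heat raises PI(4,5)P2 and assists a weakened PH domain. Such alleles must be selected at 35°C. Our construct, on our medium, stays arrested from 35°C through 38°C, so there is no recovery to avoid. We will count a library plasmid as a suppressor if, after isolation and retransformation, it supports growth at 37°C while the empty vector on the same plate does not.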